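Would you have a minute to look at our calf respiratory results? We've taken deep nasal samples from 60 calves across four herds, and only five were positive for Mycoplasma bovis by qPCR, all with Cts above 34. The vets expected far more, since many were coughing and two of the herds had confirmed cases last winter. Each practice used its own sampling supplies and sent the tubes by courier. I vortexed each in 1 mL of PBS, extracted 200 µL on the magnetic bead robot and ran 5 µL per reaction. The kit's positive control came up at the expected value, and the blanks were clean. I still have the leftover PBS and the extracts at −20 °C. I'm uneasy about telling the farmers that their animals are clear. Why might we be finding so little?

I suspect the samples contained too little material, most likely because of the swabs or transport, and I wouldn't call these animals clear. Cotton swabs release organisms poorly, while wooden shafts, alginate, charcoal and agar gel can impair recovery or PCR. Warm courier delays add to the losses. Your controls show that the PCR works, but they don't test sampling, extraction or inhibition. Ask each practice exactly what it used, how long transit took and whether the calves had received antibiotics.

Inhibition or poor extraction comes next, and your leftovers can separate these today. Take about a dozen extracts covering all four herds, including the five positives, and run a bovine host gene such as beta-actin, neat and diluted tenfold. A shift well under 3.3 cycles indicates inhibition, which dilution or a cleanup should relieve. Also spike known M. bovis into some leftover PBS and extract it. Poor recovery implicates the extraction, whereas good recovery with late host Cts points to sampling, especially if it varies by practice.

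Dilution is costing you too, since with a 100 µL elution only 1% of each sample reaches the reaction. Spin the remaining PBS at about 15,000 × g for 15 minutes, extract the pellet with proteinase K and elute in 50 µL, which could gain up to three cycles.

For resampling, send every practice the same guarded, long nylon flocked swabs and tubes containing 1 mL of liquid Amies. Ask for five to ten acutely ill, untreated calves per herd, with the swab rotated against the nasopharynx for 10 to 15 seconds and shipped chilled overnight. Add an internal control before extraction.

If the host signal and recovery are good, the low rate may be real, because shedding is intermittent and nasal samples can miss lung infection. Bronchoalveolar lavage, herd serology and a wider respiratory panel would then help. For now, I'd report the five as weak positives awaiting confirmation and the rest as inconclusive.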